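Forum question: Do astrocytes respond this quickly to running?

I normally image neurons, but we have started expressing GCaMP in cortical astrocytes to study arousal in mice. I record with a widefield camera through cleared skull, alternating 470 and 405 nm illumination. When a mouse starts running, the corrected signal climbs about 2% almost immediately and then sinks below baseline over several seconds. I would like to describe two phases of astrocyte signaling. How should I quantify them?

Best answer: Record mice expressing plain GFP in astrocytes before quantifying either phase. Match the skull preparation, expression pattern, optics and wheel.

Through cleared skull, running can produce a quick brightening and a slow fade without any calcium sensor. Blood absorbs both excitation and emitted light, so vascular changes can shift fluorescence by a few percent, enough to cover your effect. Violet light is absorbed differently and reaches different depths, so your 405 nm correction may leave this behind.

Put both groups through the same pipeline, calculating ΔF/F = (F − F0)/F0 with F0 taken before running. Align to onset and compare each region at similar speeds. If the correction works, the GFP trace will be flat both early and late. Subtract whatever remains from the GCaMP trace, and obtain intervals by resampling mice and then their onsets. The difference is approximate because brightness and background vary, so report only phases that clearly exceed the control.

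A glass window should remove most of the fast artifact, but the slow one persists. Published support is narrow, so let your own GFP animals decide.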